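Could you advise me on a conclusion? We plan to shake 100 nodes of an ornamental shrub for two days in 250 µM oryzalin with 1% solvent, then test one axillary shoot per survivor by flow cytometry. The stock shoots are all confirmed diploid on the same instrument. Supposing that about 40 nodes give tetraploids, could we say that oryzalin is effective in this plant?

Most people would first ask whether the stock was partly polyploid already, but your cytometry covers that.

My own question is about everything that arrives with the drug. When an agent and its delivery are applied together, whatever the delivery does gets counted in the agent's favour. Shaking nodes with solvent can itself produce tetraploids and mixoploids, even in axillary shoots of diploid stock, possibly through stress. A yield of a few percent therefore can't be credited to oryzalin without a solvent-only control screened for ploidy.

To mislead you, though, that background would have to approach your yield. Its rate is poorly known, but occasional doubling can't reasonably explain 40 nodes in 100. Go ahead as planned. With that result, call oryzalin effective, give tetraploid yield per starting node and per survivor, and list mixoploids separately.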